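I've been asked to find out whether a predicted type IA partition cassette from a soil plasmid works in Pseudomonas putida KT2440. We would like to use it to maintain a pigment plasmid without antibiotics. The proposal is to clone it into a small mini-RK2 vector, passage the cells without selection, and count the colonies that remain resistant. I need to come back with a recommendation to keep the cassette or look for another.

A positive result would be easy to read. My concern is throwing away a good cassette after one negative. In E. coli, the RA3 cassette between lac operators does next to nothing for unstable mini-RK2 until lacIq is on the backbone, which takes retention from around a tenth to around two thirds at 20 generations. That requirement isn't established for my cassette or host, but it tells me what to try before giving up.

First, I need an empty vector that P. putida loses rapidly. I'll start from the design that is highly unstable in DH5α, a trimmed backbone with a weakened trfA promoter plus korA and korB, without incC. I'll measure its loss in KT2440 and change vectors if it persists.

Second, I'll clone the complete cassette directly and grow it beside that control. After selective starter cultures, I'll plate without antibiotic at the start and at 20 and 40 unselected generations. Each thousandfold dilution and regrowth gives about ten generations. Replica plating will give me retention as resistant colonies divided by all colonies tested.

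Third, if the two look alike, I'll make the version that matters most for trusting a negative. It will have a symmetric lac operator at each end of the cassette and lacIq on the backbone. The origin, replication genes, marker and any reporter will sit outside the operator pair, and the medium will contain no IPTG. It gets its own empty control with lacIq, and the same sampling schedule.

If either version clearly outlasts its control, I'll recommend keeping the cassette in that layout. If neither does, I'll report that it failed to stabilize this vector in KT2440 and move to another candidate.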